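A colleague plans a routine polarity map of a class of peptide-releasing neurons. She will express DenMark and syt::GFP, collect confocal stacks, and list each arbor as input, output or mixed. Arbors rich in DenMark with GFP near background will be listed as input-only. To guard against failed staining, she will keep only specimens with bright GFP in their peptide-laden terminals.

Her quality check shows that the staining worked, but it cannot show that the reporter reveals every kind of output. Larval Drosophila CCAP neurons would pass it and still be mapped wrongly. Their peptide-rich fibres are bright, while their DenMark-rich midline arbors have little or no syt::GFP and nevertheless make clear-vesicle synapses onto other cells. Her neurons might be free of this problem, but the planned images would look the same either way.

She should prepare nsyb::GFP animals alongside the syt::GFP ones, using the same driver, and process both identically for GFP and peptide. Within each specimen, she should compare the supposed input arbor with a peptide-rich branch. A stretch that has nsyb::GFP but lacks peptide and syt::GFP becomes a candidate output. It needs electron microscopy for confirmation, as such signal also turns up along primary neurites.

A second negative would not rescue the input-only label, since nsyb::GFP itself marks the CCAP midline arbors only faintly and in part.

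I would approve the plan with those additions, and have her list peptide-poor, GFP-poor arbors as "output unresolved" until she has checked them for synapses.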